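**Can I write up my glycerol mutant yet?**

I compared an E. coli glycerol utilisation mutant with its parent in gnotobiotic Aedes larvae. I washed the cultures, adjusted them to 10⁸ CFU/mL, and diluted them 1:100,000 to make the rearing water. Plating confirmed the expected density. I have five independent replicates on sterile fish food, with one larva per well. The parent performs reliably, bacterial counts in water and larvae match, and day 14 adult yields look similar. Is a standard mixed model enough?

**Best answer**

Yes, it is. I paused at your 10⁸ figure, because putting larvae into that density can make a useful pathway look unnecessary. The likely explanation is that the added cells arrive loaded with nutrients from the broth. But that was only your stock. After dilution, the larvae received 10³ CFU/mL, so virtually all subsequent bacterial biomass came from their food. Your mutant has already faced the relevant metabolic test.

Code each larva as adult or not adult at day 14, including those that died, and fit adult ~ strain + (1 | replicate) with binomial errors. Report the estimated difference in adult yield with a 95% confidence interval, and show your matching bacterial counts.

If the interval excludes a loss large enough to matter, write that glycerol utilisation was dispensable for adult yield at this dose on this diet. If it is too wide, more replicates of your existing setup are the right remedy. Give the final rearing density in your methods so that nobody mistakes it for the stock.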